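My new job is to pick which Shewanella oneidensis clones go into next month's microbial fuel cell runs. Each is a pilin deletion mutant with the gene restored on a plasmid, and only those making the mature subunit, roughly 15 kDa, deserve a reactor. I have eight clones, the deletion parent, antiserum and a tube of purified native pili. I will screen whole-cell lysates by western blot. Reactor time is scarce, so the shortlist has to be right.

Above all, I must mix some purified pili into deletion lysate and use that as my position marker on the very first blot. Lysate can hold back a small protein, so good clones might all sit above the clean pilin band. I could easily misread that as failed processing and throw them out.

I will grow the parent and clones alike and load equal cell equivalents. The pili go in before sample buffer, in an amount giving a band about as dark as the clones'. Next to that mixture I need pili alone, the clones and plain deletion lysate. A clone qualifies if its band is level with the mixture's and the plain lysate lacks it. For borderline clones, I will add pili to their own lysate, where merging supports identity and a stubborn doublet suggests a real difference.

I only know of this behaviour for CfaB in one laboratory's gels, so repeat runs of pure and mixed lanes must supply my own offset and tolerance. Shortlisted clones will still need immunogold microscopy, because making pilin does not prove that it reaches the surface.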